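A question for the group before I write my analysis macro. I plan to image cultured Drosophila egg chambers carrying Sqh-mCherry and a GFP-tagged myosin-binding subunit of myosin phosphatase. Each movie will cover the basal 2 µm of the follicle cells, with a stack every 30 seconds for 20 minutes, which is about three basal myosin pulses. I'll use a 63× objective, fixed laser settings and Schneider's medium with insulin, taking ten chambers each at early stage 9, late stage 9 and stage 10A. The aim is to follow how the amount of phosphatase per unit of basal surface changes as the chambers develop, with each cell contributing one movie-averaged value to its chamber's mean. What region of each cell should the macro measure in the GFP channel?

The quantity wanted is phosphatase per unit of basal surface, so the area I divide by has to be that surface. It's tempting to use Sqh-mCherry to mask the basal fibers and measure GFP there. A tight mask improves contrast, but it discards phosphatase outside the fibers, and its area changes as basal myosin builds up from early stage 9 to 10A. It could report constant brightness while the fibers spread over twice as much of the cell. Thresholding on GFP has the same problem.

A small central box would avoid the neighbors, but it would sample a shrinking fraction of each growing cell and miss the fiber ends. Enlarging the region makes it more representative until it crosses into adjacent cells, which puts the best boundary at the cell outline. Some cytoplasmic and lateral signal will be included, but the fixed 2 µm depth limits this, and I'd read the result as tagged subunit in the basal layer.

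Would pulsing call for something more selective? Averaging about three cycles should remove most of the dependence on phase, and averaging cells within a chamber reduces it further. Bleaching should be broadly comparable with identical exposures. Cell growth would inflate total intensity, but dividing by area handles that. Background does matter, because a whole-cell region includes many dim pixels, so I'd subtract the level measured in stage-matched chambers lacking GFP.

I'm confident that the macro should measure each cell's entire basal footprint, following its outline through the movie, with no intensity mask in either channel. Sum the slices across the basal 2 µm, divide the background-corrected GFP by the footprint area in each frame, and average those values over the movie.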